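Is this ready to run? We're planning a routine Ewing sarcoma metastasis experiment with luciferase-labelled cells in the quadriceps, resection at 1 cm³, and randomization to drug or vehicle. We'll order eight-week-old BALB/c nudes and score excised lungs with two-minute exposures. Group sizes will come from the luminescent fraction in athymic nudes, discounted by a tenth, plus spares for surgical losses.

You're carrying a detection rate into a new setting, and that rate combines how often something happens with how often it becomes visible. The second can collapse while the first holds steady. In electron microscopy, for example, wobbly motor proteins can coat a microtubule yet diffract weakly, because diffraction also needs them neatly aligned.

What your camera also needs is tumor mass. BALB/c nudes can develop much smaller lung deposits, probably owing to slower growth, so almost none may glow even though 50–60% of controls have metastases. No modest discount covers that, and you could miss a real drug effect.

Change the endpoint to histology before ordering. People's results with this vary, so run about ten untreated mice, imaging and then fixing every lung for evenly spaced H&E sections. Recalculate from the incidence on those slides. For 80% power starting at 60%, you need about 23 evaluable mice per arm to detect a fall to 20%, or 42 for a fall to 30%.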